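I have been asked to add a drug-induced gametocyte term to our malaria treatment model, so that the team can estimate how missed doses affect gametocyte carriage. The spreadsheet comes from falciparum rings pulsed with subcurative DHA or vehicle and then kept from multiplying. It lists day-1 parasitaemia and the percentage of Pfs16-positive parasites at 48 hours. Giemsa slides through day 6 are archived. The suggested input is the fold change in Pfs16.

My model will turn that input into real gametocytes, so I need evidence that they developed. After DHA hits rings, same-cycle Pfs16 positivity can climb without a detectable gain in gametocytes. The evidence is too thin to supply a correction factor. I will have the day-4 slides read for unmistakable D-shaped or elongated forms, calculate 100 × day-4 gametocytaemia / day-1 parasitaemia for each arm, and use the treated-to-vehicle ratio. If only Pfs16 increased, I will mark same-cycle induction as unconfirmed and leave it out of the base model.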